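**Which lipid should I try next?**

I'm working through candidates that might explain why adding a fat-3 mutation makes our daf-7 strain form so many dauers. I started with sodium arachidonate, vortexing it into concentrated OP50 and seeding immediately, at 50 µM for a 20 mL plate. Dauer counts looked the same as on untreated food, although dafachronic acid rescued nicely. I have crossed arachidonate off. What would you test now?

Flat counts like yours can arise either because the lipid is irrelevant or because it was fed in an ineffective form. Free arachidonic acid can give a false negative when mixed into bacteria at seeding, and your salt becomes the same species in buffer. Dafachronic acid shows that the arrest can be prevented, but says nothing about arachidonate delivery.

I would put arachidonate back on your list and try its methyl ester. Dissolve high-purity methyl arachidonate at 31.9 mg/mL in ethanol to make 100 mM. For your plates, vortex 10 µL into each portion of OP50 and seed immediately, using 10 µL of ethanol for controls. Keep cholesterol at 13 µM, add 80–100 L1s, and score after 72 hours at 20°C. Look for a reduction, as some dauers may remain.

My doubt about the salt rests on chemistry rather than a direct comparison, so run it alongside. If the ester does nothing either, check washed worms for restored 2-arachidonoylglycerol and anandamide by LC-MS/MS before moving to another candidate.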